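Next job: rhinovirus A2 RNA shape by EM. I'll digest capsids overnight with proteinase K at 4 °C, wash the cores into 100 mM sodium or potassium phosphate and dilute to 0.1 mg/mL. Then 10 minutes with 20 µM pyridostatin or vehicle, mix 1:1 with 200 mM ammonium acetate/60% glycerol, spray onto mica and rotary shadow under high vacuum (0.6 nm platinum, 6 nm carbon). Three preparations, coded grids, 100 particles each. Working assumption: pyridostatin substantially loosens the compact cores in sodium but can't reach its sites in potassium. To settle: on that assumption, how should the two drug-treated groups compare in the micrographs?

First let's see whether the drug runs out. A genome of about 7,100 nucleotides weighs roughly 2.4 MDa, so 0.1 mg/mL is about 40 nM. At 20 µM we have around 500 pyridostatin molecules per genome, against perhaps a dozen or so candidate quadruplex sites. Nonspecific binding would have to absorb nearly all of the drug to leave us short.

Next we ask whether the spraying mixture erases the difference between the salts. After mixing, we have 50 mM phosphate buffer, 100 mM ammonium acetate, 30% glycerol and 10 µM drug. Ammonium supports quadruplexes, but considerably less well than potassium, which remains at tens of millimolar and should keep those cores protected. In sodium, the drug has already had its ten minutes and remains in large excess. Reversal would require it to leave and a long RNA to repack before spraying, which is unlikely if we spray promptly.

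Could drying or coating hide the change? Ammonium acetate evaporates, but phosphate doesn't, so we should expect some salt deposits. With glycerol spraying, the retracting droplets carry most of the salt towards their centres and leave molecules on cleaner mica around them, which is where we score. A compact core should be roughly 25 to 30 nm across, while the platinum adds only a nanometre or two and the carbon mainly provides support. Substantial loosening over tens of nanometres would be easy to see, and each salt's vehicle group shows how much flattening comes from preparation alone.

On our assumption, then, the drug-treated sodium sample should show larger, more elongated or irregular particles, probably with protruding strands and lower profiles. The drug-treated potassium sample should remain compact and roughly round, like its vehicle control. We should see that as a shift in longest dimension and area in sodium only, with some overlap between individual particles.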